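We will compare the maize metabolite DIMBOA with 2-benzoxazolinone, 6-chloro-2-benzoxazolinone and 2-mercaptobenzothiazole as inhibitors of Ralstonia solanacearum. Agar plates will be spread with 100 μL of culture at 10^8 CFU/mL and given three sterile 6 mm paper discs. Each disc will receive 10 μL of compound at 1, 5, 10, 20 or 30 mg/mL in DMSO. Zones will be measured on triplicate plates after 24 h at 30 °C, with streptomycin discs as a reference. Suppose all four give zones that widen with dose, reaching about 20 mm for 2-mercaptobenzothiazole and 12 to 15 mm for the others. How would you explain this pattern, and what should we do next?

Each disc carries 10 to 300 μg of compound. A larger load keeps the concentration inhibitory farther into the agar, so widening zones are expected of growth inhibitors.

DMSO could contribute, but every disc receives the same 10 μL, which dilutes rapidly and usually causes little or no clearing. It would have to inhibit several millimetres beyond the disc to explain these zones, and it cannot explain their dependence on dose and compound. A DMSO-only disc will confirm the baseline.

Zone width also reflects solubility, diffusion and stability. Molar loads differ by up to about 1.6-fold, and DIMBOA breaks down over hours in near-neutral water to 6-methoxy-2-benzoxazolinone (MBOA), so its zone probably reflects both substances. These effects could reorder the closely grouped compounds, but do not undermine the finding of inhibition.

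The likeliest explanation is that all four treatments inhibit R. solanacearum dose-dependently, with 2-mercaptobenzothiazole the most active in this assay. The next step is to measure broth minimum inhibitory concentrations in molar units, using fresh stocks and matched DMSO at about 1% or less. MBOA should be included alongside DIMBOA, and clear wells should be plated to distinguish killing from growth arrest.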